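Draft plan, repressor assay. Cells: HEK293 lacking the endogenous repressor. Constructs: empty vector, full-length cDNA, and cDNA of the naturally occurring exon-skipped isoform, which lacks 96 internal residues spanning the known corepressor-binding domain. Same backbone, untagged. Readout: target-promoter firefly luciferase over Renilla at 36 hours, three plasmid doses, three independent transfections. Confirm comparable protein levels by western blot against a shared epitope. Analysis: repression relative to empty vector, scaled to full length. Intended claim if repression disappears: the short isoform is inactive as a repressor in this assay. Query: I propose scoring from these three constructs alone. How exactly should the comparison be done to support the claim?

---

The claim is narrow, so I need to ask what could make an active short isoform look inactive. Poor expression is covered by the western, and a shared epitope should detect both untagged proteins fairly. The deletion might disturb folding, nuclear entry or DNA binding as well as corepressor recruitment, but those would explain inactivity without contradicting it. The short form might also interfere with the full-length protein, but these cells have none, and that possibility lies outside the claim. I see no need for a fourth construct.

Is empty vector a fair baseline? It carries the same promoter, so competition for transcription factors should match if total DNA is held constant by topping up each dose with empty vector. It makes no protein, but the two isoforms at comparable levels bear a similar expression burden. Renilla could itself respond to the repressor and distort the ratio, which I can see by inspecting the raw readings for a consistent trend with construct or dose.

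For scoring, I would average technical wells, then divide each firefly to Renilla ratio by the empty-vector ratio from the same transfection. Repression is one minus that value, and relative activity is short-isoform repression divided by full-length repression at the same dose, given comparable protein. I would scale only where full length clearly represses, since a small denominator makes the result unstable, and retain negative values, which would indicate activation. Statistics belong on the log ratios, with transfection as a block and three as the sample size.

A nonsignificant difference from empty vector would not by itself establish inactivity, so I would set a margin beforehand, perhaps 20% of full-length repression, and require the short isoform's upper confidence limit to fall below it. I'm fairly confident that the three constructs, compared this way, are enough to support the claim as worded. Go ahead.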